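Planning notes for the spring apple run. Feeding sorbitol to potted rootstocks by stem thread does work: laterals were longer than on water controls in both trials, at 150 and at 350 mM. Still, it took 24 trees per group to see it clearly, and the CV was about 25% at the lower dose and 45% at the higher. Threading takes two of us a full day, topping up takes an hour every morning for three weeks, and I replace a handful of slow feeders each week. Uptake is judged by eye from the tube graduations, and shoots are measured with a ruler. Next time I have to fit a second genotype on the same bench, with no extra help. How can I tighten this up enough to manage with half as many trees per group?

My best move is to drop 350 mM, unless its effect was much larger. The 150 mM dose works, and a CV of 25% needs about a third as many trees as 45% for the same percentage effect. Two genotypes with water and 150 mM make 48 trees at 12 per group, against 72 before.

The extra scatter at 350 mM may come from the thread, where sugars can crystallize from about 300 mM even under cover. Sorbitol may behave differently, so I'll check for crusts. If I need that dose, I'll pilot feeding through a cut petiole kept immersed in solution and recut weekly, with its own controls.

To keep the same power at 150 mM, I need a CV near 18%:

1. I'll even out delivery, the likeliest source of avoidable scatter, with identical prewetted threads, sleeved against drying, at a fixed distance below the bud.
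2. I'll use larger capped, vented reservoirs of sterile solution, swapped every two or three days, which ends daily topping up.
3. Weighing at each swap against an evaporation blank will give me actual doses. I'll rethread slow feeders by a fixed rule, such as below half the group median.
4. I'll start with spare trees, discard the extremes, block by stem diameter and bench position, and use starting size as a covariate.
5. I'll measure the same nodes from a marked base. The ruler is fine for all but tiny shoots.

Before spring, I'll rerun the power calculation on the old water and 150 mM data, adjusting for starting size if recorded. If 12 looks marginal, 18 per group still fits the original bench space.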